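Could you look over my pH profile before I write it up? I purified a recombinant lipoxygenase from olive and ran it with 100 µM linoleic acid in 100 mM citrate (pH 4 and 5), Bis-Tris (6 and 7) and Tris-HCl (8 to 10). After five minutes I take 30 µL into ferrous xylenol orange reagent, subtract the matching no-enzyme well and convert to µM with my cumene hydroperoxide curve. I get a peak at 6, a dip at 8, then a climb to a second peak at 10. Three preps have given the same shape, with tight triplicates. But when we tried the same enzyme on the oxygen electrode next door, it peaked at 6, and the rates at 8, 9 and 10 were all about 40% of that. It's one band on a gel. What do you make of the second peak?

The second peak is most likely an artefact of the FOX assay. The electrode shows real activity from pH 8 to 10, but no climb, and an assay bias would repeat just as faithfully across three preps.

My best bet is your single standard curve. FOX colour depends on the sample's buffer and pH, and the same peroxide can give roughly twice the signal in Tris at pH 10 as at 8, enough to create your peak. This can happen even with the reagent's acid in large excess. The cause is unsettled, but chloride from pH adjustment may bind iron, or small acidity differences may alter colour development. The no-enzyme well corrects the background but not the slope. Your citrate and Bis-Tris values may be biased too.

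The size of the effect may differ with your reagent, so run the cumene hydroperoxide curve in each of your seven buffers, using the same batches, with substrate and the same 30 µL transfer. Do this even if the final mixtures all have nearly the same pH. Divide each blank-corrected absorbance by its own curve's slope and see whether the peak disappears. For future runs, 25 mM buffer or a smaller aliquot may reduce the bias, but you'll still need matching curves.

If the slopes match, suspect the five-minute endpoint, since the electrode gives initial rates and the enzyme may stall sooner at pH 8 than at 10. Sample at 0.5, 1, 2 and 5 minutes, keeping conversion below about 10 to 15%. Also check that both assays used the same substrate preparation and detergent, because linoleate becomes more soluble as pH rises.

For the paper, I'd repeat the profile with overlapping buffers, each calibrated at every pH, using acetate for citrate, which can bind iron, and borate at 9 and 10, where Tris is running out of capacity. Your dip coincides with a buffer change, so compare Bis-Tris and Tris at about 7.3. Initial rates at 234 nm (25,000 per M per cm) or on the electrode would make the strongest figure. Unless the climb appears there, report a single optimum near pH 6.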